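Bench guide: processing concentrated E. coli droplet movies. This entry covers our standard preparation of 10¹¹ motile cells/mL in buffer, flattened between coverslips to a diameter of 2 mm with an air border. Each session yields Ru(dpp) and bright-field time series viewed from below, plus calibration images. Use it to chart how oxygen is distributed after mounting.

1. Outline any dense core in each bright-field frame, because its size changes. Confirm immobility at high magnification.
2. Mask it as inferred anoxic. Cells without oxygen sink and block fluorescence, imitating oxygen, and well-mixed standards cannot reliably correct this.
3. Convert only the motile remainder, where calibration holds. For linear quenching, use c/c_sat = (F₀/F − 1)/(F₀ − 1), with F the background-corrected intensity relative to air saturation and F₀ its anoxic value.
4. Check that oxygen nears zero beside the mask, since this supports the anoxic label.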